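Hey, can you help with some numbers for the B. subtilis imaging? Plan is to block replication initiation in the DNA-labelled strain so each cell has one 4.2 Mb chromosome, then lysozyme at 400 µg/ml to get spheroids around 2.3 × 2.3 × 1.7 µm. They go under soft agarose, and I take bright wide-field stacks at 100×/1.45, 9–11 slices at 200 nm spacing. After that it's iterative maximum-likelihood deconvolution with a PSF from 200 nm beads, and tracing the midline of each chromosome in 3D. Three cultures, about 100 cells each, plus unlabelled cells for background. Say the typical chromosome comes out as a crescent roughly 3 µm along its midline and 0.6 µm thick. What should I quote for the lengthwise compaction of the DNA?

Consider what the cell goes through before you measure it. With initiation blocked, it finishes any ongoing replication and, given time to divide, ends up with one chromosome. Lysozyme then removes its wall over minutes, and it rounds up and waits under agarose. Provided the medium and pad are osmotically supportive, it keeps its membrane, crowded cytoplasm and metabolism, so the proteins organizing its DNA can keep working. The chromosome does gain room and may relax, which makes your number specific to spheroids. Lysis would change things much more, but you would see it as spilled or diffuse DNA.

During imaging, the chromosome jiggles and receives a bright dose of light. A stack of about ten slices should take only seconds, however, and motion or damage would have to rearrange it on a micrometre scale to alter the length much. That is unlikely in a first stack.

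Could deconvolution invent the crescent? It can sharpen noise into small blobs and alter apparent thickness. But your resolution is roughly 0.25 µm laterally and 0.6 µm axially, so a bright 3 µm arc is many resolution elements long and should be recognizable in the raw images. An error of roughly 0.3 µm in placing the ends changes the result by only 10%. The 0.6 µm thickness is more sensitive to processing, but it doesn't enter the calculation.

At 0.34 nm per base pair, 4.2 Mb is about 1,430 µm of DNA, and dividing by 3 µm gives about 480. I'd quote roughly 500-fold lengthwise compaction, or 1.4 Mb per µm, in single-chromosome spheroids, defined as total DNA contour length over midline length. State that definition, because the chromosome is circular: if its two arms run side by side along the crescent, the same measurement corresponds to about 240-fold per arm.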